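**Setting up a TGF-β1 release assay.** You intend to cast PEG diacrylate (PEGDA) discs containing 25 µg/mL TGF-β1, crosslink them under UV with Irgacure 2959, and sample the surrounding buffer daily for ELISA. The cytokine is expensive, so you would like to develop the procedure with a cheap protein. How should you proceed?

Spend some TGF-β1 on the pilot. Cured into 4 kDa PEGDA at such concentrations, it gives under 2% detectable release into PBS, although concentrated lysozyme escapes fully from 575 Da PEGDA.

1. Measure release and activity at your intended dose.
2. Assay solutions given light, initiator, both or neither. Loss only with both implicates curing; normal readings leave tethering or trapping possible.
3. Follow a dilute spike through your tubes and storage.

If the cure or gel is implicated, first try soaking the cytokine into washed, precured blanks, alongside cured-in discs in identical medium.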